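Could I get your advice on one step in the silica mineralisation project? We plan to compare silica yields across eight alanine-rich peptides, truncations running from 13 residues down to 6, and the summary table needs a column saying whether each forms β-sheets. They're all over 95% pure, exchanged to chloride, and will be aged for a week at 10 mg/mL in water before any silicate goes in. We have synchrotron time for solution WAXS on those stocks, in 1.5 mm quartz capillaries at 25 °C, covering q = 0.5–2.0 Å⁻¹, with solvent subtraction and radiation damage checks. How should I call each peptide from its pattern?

The usual rule is to look for a peak near q = 1.34 Å⁻¹, the 4.7 Å spacing between hydrogen-bonded strands, ideally with a sheet-stacking peak near 10 Å. Your range covers both, and chloride exchange, purity and the damage checks leave little reason to fear spurious peptide peaks. What matters more is whether alanine-rich sheets would give that pattern.

They may well not. Methyl side chains let sheets stack only about 5.3 Å apart, and when they pack in register, as in polyalanine or some silks, the strongest reflections lie near 5.3 and 4.35 Å, with another near 3.7 Å. Those correspond to q of roughly 1.19, 1.44 and 1.70 Å⁻¹. The strands retain their normal separation, but the 4.7 Å reflection can be weak or absent. Your best-ordered sheets could therefore fail the usual test, and since truncation changes composition and packing, that error could masquerade as a length trend.

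Helices deserve a thought, since alanine favours them and their pitch is about 5.4 Å. Peptides this short are unlikely to hold stable helices alone in water, however, and packed alanine helices should show a strong reflection around 7.4 Å, near q = 0.85 Å⁻¹. Reading the whole pattern should distinguish them. Sensitivity is harder to dismiss: at 1% peptide, water dominates, and a small or poorly ordered sheet population could disappear in subtraction.

I would call a peptide β-sheet if it shows either a distinct peak near 1.34 Å⁻¹ or the pair near 1.19 and 1.44 Å⁻¹, with 1.70 as support, and record which pattern you saw. Enter broad halos and featureless curves as “no ordered β-sheet detected”. For those, and any pattern with one ambiguous peak or the helical reflection, take an infrared spectrum of the aged stock and look for the amide I band around 1625 cm⁻¹ before finalising the entry. I am confident both packings need to be allowed for, though I cannot predict which your sequences will adopt.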